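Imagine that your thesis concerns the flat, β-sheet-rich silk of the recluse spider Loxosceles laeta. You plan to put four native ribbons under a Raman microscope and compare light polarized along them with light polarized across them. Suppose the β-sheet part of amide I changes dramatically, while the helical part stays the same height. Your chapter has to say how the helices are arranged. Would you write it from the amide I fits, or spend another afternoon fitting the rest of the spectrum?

Most people would start writing, and say that the sheets are aligned and the helices random. They would be right about the sheets. But one unchanging band never proves disorder, because a particular tilt or two opposing signals will also produce it. And in this very silk, other helix-associated bands are polarized along the fiber while helical amide I is not. So take the afternoon.

You need spectra from 1150 to 1750 cm⁻¹, with laser and analyzer both along the ribbon, then both across. Fit them together using Gaussian–Lorentzian peaks, allowing only the heights to differ between polarizations. Put five peaks in amide I, with the helix at 1658, and begin with six in amide III. For each peak, subtract the perpendicular height from the parallel height and divide by their sum. Call that P.

Now comes the part that matters. On all four ribbons, set P at 1658 beside P at 1266 and 1416. Don't lean on 1241 alone, because β-sheet is assigned there too.

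Then challenge your numbers. Restart the fit 15 times, randomly shifting positions and widths by up to five wavenumbers either way and heights by up to ten percent, with Lorentzian content from zero to a hundred percent. Look for most coil bands near zero and most sheet bands at similar magnitudes. A wrong model can still be stable, so change the number and widths of neighboring peaks too. If the polarization comes and goes, it is inconclusive.

What do you write? If 1658 proves clearly polarized after all, the ambiguity disappears. If all three bands sit near zero, write that no helix alignment is detectable. If only 1658 does, perhaps aligned α- and 3₁-helices cancel there, or perhaps the other bands borrow intensity from aligned sheets, turns or side chains. Write "unresolved," and seek diffraction or orientation-sensitive NMR before choosing between them.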